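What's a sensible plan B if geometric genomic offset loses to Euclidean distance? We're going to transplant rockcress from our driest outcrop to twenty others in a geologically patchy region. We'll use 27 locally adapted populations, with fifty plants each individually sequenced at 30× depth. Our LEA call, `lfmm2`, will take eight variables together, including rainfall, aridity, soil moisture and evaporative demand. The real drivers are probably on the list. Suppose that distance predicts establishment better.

Many would blame imprecise allele frequencies, but fifty deeply sequenced plants per population make that unlikely. The sample size that matters more is the number of environments, because you're estimating the separate influences of things that mostly vary in step. With few distinct settings, an overestimate for one predictor is easily balanced by an underestimate for another. Those errors cancel in the training data, but needn't cancel anywhere new.

You have 27 settings and at least four versions of dryness. At the new outcrops, leftover errors would probably swell the offsets irregularly and demote good destinations. Euclidean distance estimates no coefficients, so it could win even though your genomes contain useful information.

Make plan B a separate latent factor mixed model for every variable, with the effect sizes stacked into one matrix. It does count dryness more than once, but with few populations and the drivers included, that can hurt less than the joint fit's noise.

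Standardize X, scale the destinations the same way, and keep all L SNPs passing quality and frequency filters. For each k, take `lfmm2(Y, X[, k, drop=FALSE], K=K, effect.sizes=TRUE)@B`, and bind these as columns of B. Compute dᵀBᵀBd/L for each source-to-outcrop difference d, since summing eight individual offsets would lose the off-diagonal terms. The gain is still unproven on real data, so check the new ranking against your transplants, and see whether it survives removing each population in turn.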